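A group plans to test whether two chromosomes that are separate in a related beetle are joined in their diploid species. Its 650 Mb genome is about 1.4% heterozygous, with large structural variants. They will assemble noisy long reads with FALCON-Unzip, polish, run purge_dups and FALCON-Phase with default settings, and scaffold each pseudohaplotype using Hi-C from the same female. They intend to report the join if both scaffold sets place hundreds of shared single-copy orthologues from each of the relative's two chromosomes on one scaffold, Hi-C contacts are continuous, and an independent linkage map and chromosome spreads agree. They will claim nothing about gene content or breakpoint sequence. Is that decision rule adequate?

At 1.4% heterozygosity, with large structural variants, some allelic regions will be different enough to assemble as separate primary contigs. FALCON-Unzip and the downstream tools work best when they can recognise two sequences as versions of one locus, and default thresholds may not always manage that here. I would expect some retained duplicates, and perhaps some real sequence wrongly purged. Those errors would matter for gene counts or the exact junction, but the group claims neither. They would hardly move hundreds of single-copy orthologues from each of two chromosomes onto one scaffold.

A false scaffolding join could do that. Hi-C scaffolding relies on contacts being more frequent within chromosomes than between them, and clustered centromeres or telomeres can mislead it. Agreement between the two pseudohaplotypes offers limited protection, since they share reads, contig structure and Hi-C data. Continuous contacts across the join are more persuasive, though still drawn from the data that built it.

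The linkage map and spreads do not share those weaknesses. If the chromosomes were really separate, markers on the two blocks should assort independently instead of forming one continuous linkage group, and the spreads should show a karyotype at odds with the assembly. Since the rule requires both to agree, an assembly artefact would have to coincide with misleading genetic and cytological results.

I also wonder about phase switches, which could make a join carried on only one homologue appear in both scaffold sets. But the join would still be real, and a heterozygous fusion should be apparent in spreads from carriers. Support from independent material also makes a peculiarity of the sequenced female unlikely. Whether this lineage underwent fusion or the relative underwent fission would need an outgroup, but saying that the chromosomes are joined in this species requires no such direction.

The decision rule is adequate for the stated claim, and I would report the join if its conditions are met.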